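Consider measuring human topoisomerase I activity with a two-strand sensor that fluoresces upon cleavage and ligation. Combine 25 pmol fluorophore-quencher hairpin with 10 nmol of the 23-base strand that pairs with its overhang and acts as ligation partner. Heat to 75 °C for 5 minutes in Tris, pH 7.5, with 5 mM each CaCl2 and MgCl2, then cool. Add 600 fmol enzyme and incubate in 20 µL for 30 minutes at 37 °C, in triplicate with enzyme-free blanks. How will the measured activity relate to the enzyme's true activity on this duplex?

The amounts are easiest to judge as concentrations. In 20 µL, the hairpin is at 1.25 µM, the enzyme at 30 nM and the short strand at 500 µM. Annealing uses at most 25 pmol of that strand, so a roughly 400-fold excess remains free. This is about 3.5 mg/mL of DNA, or 11.5 mM in nucleotides.

The main question is whether the surplus competes for the enzyme. Topoisomerase I prefers duplex DNA, so a severalfold excess of single strand would be of little concern. However, it also binds single strands through largely electrostatic contacts, as well as any transient duplexes they form. With the sensor near saturation, the free strand need only bind about one four-hundredth as tightly as the sensor to roughly halve the rate. Equivalently, an inhibition constant of even tens of micromolar lies well below the concentration present. Binding of that strength is plausible for a 23-mer and this basic enzyme. The surplus also carries about as much phosphate as there are divalent ions, so it will bind some of the magnesium and calcium that stimulate the reaction.

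A large excess might be thought to help by driving ligation. However, the partner ligates while paired to the overhang, and a small excess should already fill that site at micromolar concentrations. Further strand adds competition with little benefit. Enzyme-free blanks correct background fluorescence but cannot reveal inhibition.

The measured activity will therefore most likely underestimate the true activity on this duplex, possibly severalfold or more, although the factor depends on sequence and needs a titration. The short strand should be reduced to about 25 to 50 pmol, or the annealed duplex purified, and compared with the 10 nmol condition at fixed hairpin and enzyme. Early time points should be used, since about 40 turnovers per enzyme would exhaust the sensor and hide the difference.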